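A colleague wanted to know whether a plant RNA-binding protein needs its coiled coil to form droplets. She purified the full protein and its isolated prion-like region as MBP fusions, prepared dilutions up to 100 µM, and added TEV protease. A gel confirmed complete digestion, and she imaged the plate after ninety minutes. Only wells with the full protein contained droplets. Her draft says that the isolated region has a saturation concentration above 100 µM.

The draft should say that no droplets had appeared by ninety minutes and that the threshold is undetermined. Weakly interacting prion-like regions can stay clear for 10–12 hours after complete cleavage, even at concentrations that eventually condense, probably because they nucleate slowly. Her threshold could therefore lie below 100 µM.

She should compare both proteins at the same time, after at least 12 hours. If her plate has stayed sealed, she can reimage it. Otherwise, she should repeat the series, concentrating the tagged region to reach 300 µM if possible. The chambers must be sealed immediately after protease addition and held at constant temperature, since evaporation would concentrate the protein.

Twelve hours is a starting point drawn from one construct family, so she should look again at 24 hours and keep waiting if droplets are appearing at lower concentrations. After checking that the objects are round droplets rather than fibrils or aggregates, she can report an apparent threshold between the highest clear and lowest droplet-containing concentrations, with the time, temperature and buffer.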